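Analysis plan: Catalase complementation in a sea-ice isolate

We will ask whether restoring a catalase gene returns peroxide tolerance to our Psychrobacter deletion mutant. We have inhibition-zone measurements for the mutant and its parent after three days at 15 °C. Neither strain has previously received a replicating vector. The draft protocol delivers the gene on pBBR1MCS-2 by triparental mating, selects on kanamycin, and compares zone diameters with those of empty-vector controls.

Before cloning, we will test an empty shuttle bearing a native Psychrobacter replication module in the mutant itself. This will be our default backbone, because pBBR1MCS-2 may enter cells yet fail to replicate, leaving nothing to assay.

Since findings differ between laboratories, we will run plain pBBR1MCS-2 alongside it and calculate transconjugants per recipient. Success with the shuttle alone will implicate replication. If both fail, we will check the donors against a permissive host. Complementation will begin once we have recovered intact plasmid and confirmed retention over three days without kanamycin.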